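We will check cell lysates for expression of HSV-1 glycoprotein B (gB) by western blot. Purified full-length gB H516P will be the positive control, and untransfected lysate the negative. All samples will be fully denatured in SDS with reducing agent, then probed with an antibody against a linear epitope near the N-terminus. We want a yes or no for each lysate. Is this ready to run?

Cross-reaction with cell proteins is the obvious concern, and the untransfected lane covers it.

The control is an engineered stand-in, and a change that removes one property can remove others sharing its structural basis. Indeed, H516P, designed against postfusion gB, also eliminates the closed prefusion form, probably because both need a straight central helix. Expect your stock to be open and primed, whereas gently extracted wild type is mostly closed.

This could mislead only an assay that senses the fold. Yours unfolds everything and detects a stretch far from the substitution, so open and closed trimers give the same answer. Go ahead.

1. Denature the lysates and the H516P control as written.
2. Run, transfer and probe them together.
3. Score a lysate as positive if it has a gB-sized band that the untransfected lane lacks.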